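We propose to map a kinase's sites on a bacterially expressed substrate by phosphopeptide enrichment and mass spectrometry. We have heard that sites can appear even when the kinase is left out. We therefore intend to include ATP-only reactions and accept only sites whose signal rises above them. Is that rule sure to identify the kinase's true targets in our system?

No, although it is the first thing to try. Sites do appear without added kinase: for α-synuclein from E. coli, about half of those found with PKR also occur with ATP alone, though not in every run. Their origin is unsettled, and a real target could fail to rise clearly above them. Experience also varies from lab to lab, so we will measure the background of each batch ourselves.

We will prepare at least three independent reactions per condition, add equal β-casein, and keep digestion, enrichment, acquisition and searching the same throughout. A blank and the controls will be injected first. We will record each site's detection frequency in both conditions.

If the controls yield sites, we will extract peak areas from all runs, including those lacking an identification, and normalise them to β-casein. A site will qualify when its rise is reproducible and exceeds the variation among replicates. Key sites will be confirmed by an independent assay.

If the controls are clean, reproducible sites will be assigned to the kinase preparation. Shared sites without a measured rise will be reported as possible targets.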